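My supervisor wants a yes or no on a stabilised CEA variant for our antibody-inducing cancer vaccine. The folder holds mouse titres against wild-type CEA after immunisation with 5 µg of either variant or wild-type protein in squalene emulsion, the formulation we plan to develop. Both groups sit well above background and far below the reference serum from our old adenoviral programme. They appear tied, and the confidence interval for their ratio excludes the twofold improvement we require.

A tie deserves suspicion when it comes from a powerful adenoviral vector, where individual transduced cells may make surplus antigen even after dilution. The remedy then is to repeat the comparison with weaker delivery. These animals, however, were given a small dose of adjuvanted protein, so no vector was making antigen in them, and their titres had room to climb. Antibodies are our goal, this is our intended formulation, and the interval is narrow enough to answer the question. I will report no worthwhile gain, drop the variant and continue with wild type.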